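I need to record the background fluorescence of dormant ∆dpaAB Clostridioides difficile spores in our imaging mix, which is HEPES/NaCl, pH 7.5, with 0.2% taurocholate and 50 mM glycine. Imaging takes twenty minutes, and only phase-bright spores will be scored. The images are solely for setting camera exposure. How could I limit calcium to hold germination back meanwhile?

Best answer: Withdrawing something completely can disable several processes, which misleads you if you credit the outcome to just one. Depleting the trafficking protein Sec22b, for instance, can also wipe out a class of endosomes, so the intended delivery route may get too much credit.

Similarly, chelation removes both the calcium signal and a micromolar trace that germination probably needs as a cofactor. Someone testing the signal should merely omit calcium. But you're setting an exposure, and why the spores stay dormant can't change that setting.

So use the usual chelator. Add EGTA at 50 µM, comfortably above the 2–10 µM that inhibits, before the germinants, and image the phase-bright spores as planned.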